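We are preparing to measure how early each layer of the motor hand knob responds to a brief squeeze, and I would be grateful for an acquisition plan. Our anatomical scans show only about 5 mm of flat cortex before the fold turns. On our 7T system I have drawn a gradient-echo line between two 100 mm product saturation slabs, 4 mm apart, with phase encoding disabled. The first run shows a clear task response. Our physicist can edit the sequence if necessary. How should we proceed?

Ask your physicist for custom saturation, because that response may include the neighbouring fold. Thick slabs have soft edges. A +4 mm gap leaves about 7–9 mm on some systems, and others need overlapping slabs even for that. Squeezing further sacrifices much of the line's own signal.

1. Define the line with two sharp Shinnar–Le Roux (SLR) bands 3 mm apart, each 15 mm thick, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°.
2. Cover the remaining tissue with two 120 mm SLR bands (product 2.7, 3.8 ms, 120°), keeping their soft edges away from the line.
3. Use root flipping to lower peak RF power. Keep TR near 250 ms, since SAR becomes limiting around 200 ms.
4. Every session, check width, centring and residual fat on a saturated, phase-encoded image. Expect roughly 4 mm, but check temporal SNR too, since sharpness does not establish functional sensitivity.

For interim pilots with product slabs, image the line at +4 mm and step down, overlapping only while enough centre signal remains. Expect 6–9 mm, which exceeds your target.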